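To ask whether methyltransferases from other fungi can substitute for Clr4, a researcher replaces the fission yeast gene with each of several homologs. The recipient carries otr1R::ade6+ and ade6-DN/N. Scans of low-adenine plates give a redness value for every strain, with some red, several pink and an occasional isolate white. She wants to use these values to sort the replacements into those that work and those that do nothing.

Silencing the reporter causes pigment accumulation, so a working replacement approaches the parent's red. An inactive replacement is equivalent to clr4∆, which is nearly white with ade6-m210 but distinctly pink with ade6-DN/N. Treating white as zero would therefore credit inactive homologs with partial function.

Instead, calculate sample redness minus the redness of clr4∆ in the same background. Values near zero suggest no rescue. Clearly negative values suggest another effect, involving chaperones, transcription or pigment synthesis, and call for reporter RT-qPCR. Laboratories disagree somewhat about these colors, so measure both controls on every plate.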